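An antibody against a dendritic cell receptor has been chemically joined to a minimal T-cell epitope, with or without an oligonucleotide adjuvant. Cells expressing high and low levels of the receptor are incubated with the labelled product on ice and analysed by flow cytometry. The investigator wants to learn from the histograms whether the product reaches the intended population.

Each component is a possible anchor, even on ice, and every anchor gives the same fluorescence. Receptor blockade removes only the antibody's contribution. Any cargo binding therefore persists, and can also appear on receptor-negative cells and with a cargo-matched isotype.

It follows that each component needs its own competitor. Preincubate with excess unlabelled antibody, free epitope or non-stimulatory oligonucleotide, singly and together, and divide the signal lost by the original signal above background. Not every epitope need bind. If yours does, substitute a longer peptide or genetically fused antigen, remembering that attached oligonucleotide may still stick.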